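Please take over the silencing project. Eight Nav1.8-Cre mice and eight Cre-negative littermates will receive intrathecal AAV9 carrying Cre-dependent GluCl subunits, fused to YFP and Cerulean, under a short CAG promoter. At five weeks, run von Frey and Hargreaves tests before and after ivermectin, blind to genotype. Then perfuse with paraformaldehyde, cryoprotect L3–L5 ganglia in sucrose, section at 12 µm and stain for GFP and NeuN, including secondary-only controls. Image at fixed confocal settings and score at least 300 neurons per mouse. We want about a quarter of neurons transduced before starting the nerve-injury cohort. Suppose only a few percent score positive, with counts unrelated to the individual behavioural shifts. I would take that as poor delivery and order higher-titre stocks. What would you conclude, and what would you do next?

Between the injection and a positive cell, we need the virus to reach the ganglion, Cre to recombine the construct, and enough protein to remain in the soma for staining. A low count could reflect any of those steps, and higher titre mainly addresses the first.

Some explanations look weak. Five weeks is normally sufficient for AAV9 expression. Nav1.8-Cre covers most sensory neurons in these ganglia, so using all NeuN-positive cells as our denominator cannot turn a quarter into a few percent. Fixation can dim fluorescent proteins, but a suitable GFP antibody recognises both YFP and Cerulean. That shared recognition could actually overcount cells with functional channels, which require both subunits.

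The location of the tag matters more. It is fused to a membrane channel, so it will not fill the cell body as free GFP would. Subunits may be spread thinly over the surface, exported into long central and peripheral axons, or degraded if they fail to assemble. Our sections sample only a small part of each neuron. We could therefore score a transduced, even silenced, neuron as negative. Secondary-only controls and fixed confocal settings tell us about background and consistency, but cannot establish sensitivity.

Behaviour helps, although the missing correlation settles little. Counts near the detection limit and noisy withdrawal thresholds would correlate poorly under either explanation. If ivermectin shifts responses in Cre-positive mice more than in their littermates, we have evidence of functional expression despite the staining. Similar shifts in both groups would suggest drug or retesting effects. A missed intrathecal injection also remains possible, and stronger stock would not repair that.

I would conclude that somatic protein detection is low, with a real risk that it understates transduction. I am fairly sure these data alone cannot justify new stocks. Before ordering, I would run in situ hybridisation for both subunit transcripts on spare sections, using Cre-negative ganglia as controls, and judge the one-quarter target from double-positive neurons.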